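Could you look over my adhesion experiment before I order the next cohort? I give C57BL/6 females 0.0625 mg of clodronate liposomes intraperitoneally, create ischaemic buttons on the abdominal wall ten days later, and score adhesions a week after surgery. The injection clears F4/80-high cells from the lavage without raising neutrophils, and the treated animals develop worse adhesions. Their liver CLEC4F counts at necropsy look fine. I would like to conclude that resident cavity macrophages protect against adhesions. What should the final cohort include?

The most valuable addition is a rescue arm, because your injection probably removed macrophages well beyond the cavity. Liposomes reach the circulation and kill most Kupffer cells even when neutrophils stay quiet. Incoming monocytes then acquire CLEC4F, which would explain your reassuring necropsy counts.

1. Keep your dose to limit inflammation, making 12.5 µl of 5 mg/ml stock up to 250 µl with PBS.
2. Take liver, omentum and lavage from both groups at 24 hours, on the day of surgery and at scoring.
3. Count all F4/80-high, CD11b-intermediate Kupffer cells before looking at TIM4. If numbers rebound but proportionally fewer carry TIM4, you are seeing replacements.
4. Separate omental macrophages by CD102, then compare TIM4 within subsets.
5. Eight days after dosing, give some depleted mice 100,000–200,000 purified congenic cavity macrophages. Check where they lodge, since they can enter the omentum too.

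If the transfer brings adhesion scores back toward control values, your interpretation gains real support. Until then, describe the result as following macrophage loss in several tissues. Whether replacement Kupffer cells affect healing remains unknown.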